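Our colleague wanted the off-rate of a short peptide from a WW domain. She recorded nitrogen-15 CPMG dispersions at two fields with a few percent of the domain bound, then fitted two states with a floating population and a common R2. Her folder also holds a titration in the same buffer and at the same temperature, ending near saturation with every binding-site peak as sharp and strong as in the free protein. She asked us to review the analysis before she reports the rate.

Her analysis is appropriate. A common R2 becomes misleading when a peptide exchanges between bound conformations, raising the bound R2 so that the fit underestimates the population and inflates Kd. The warning is binding-site peaks that stay weak near saturation, and the remedy is to fix the population from the titration and float the bound R2. Her peaks are sharp and strong at the endpoint, so that extra broadening is absent. She should keep her fit, make the routine comparison with the titration Kd, and report koff = (1 − pB)kex, where pB is the bound fraction.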